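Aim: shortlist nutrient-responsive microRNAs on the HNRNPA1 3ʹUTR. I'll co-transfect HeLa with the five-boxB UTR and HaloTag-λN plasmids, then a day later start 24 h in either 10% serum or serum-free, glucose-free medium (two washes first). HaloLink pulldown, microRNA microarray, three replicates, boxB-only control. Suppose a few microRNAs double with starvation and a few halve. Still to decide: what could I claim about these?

Let's follow the bait first. Removing serum and glucose slows transcription and translation, so could we run out of tagged RNA or HaloTag-λN? We have a full day of expression beforehand, the fusion protein should largely persist, and plasmid transcription is unlikely to stop completely. Recovery may fall, but that would push microRNAs down together. It would not readily make a few double and a few halve, unless signals approached background. Measuring captured UTR by RT-qPCR lets us scale for it.

Next, what else do the materials bring? Serum carries bovine microRNAs, but washing leaves little beside the cellular pool. The resin, HaloTag, basic λN peptide and hairpins can all collect RNA nonspecifically, but our boxB-only control shares them, provided we run it in both media.

Finally, lysis lets complexes exchange, and starvation can change microRNA abundance. Either could contribute to recovery, which limits our mechanistic claim without spoiling a shortlist.

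We can call those enriched over the matched control candidate nutrient-responsive microRNAs whose association with the HNRNPA1 3ʹUTR reporter rises or falls about twofold after combined serum and glucose withdrawal. The design supports that. Input measurements would separate abundance from recruitment, while direct binding and regulation of endogenous HNRNPA1 would need seed-site mutants and inhibitor experiments.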